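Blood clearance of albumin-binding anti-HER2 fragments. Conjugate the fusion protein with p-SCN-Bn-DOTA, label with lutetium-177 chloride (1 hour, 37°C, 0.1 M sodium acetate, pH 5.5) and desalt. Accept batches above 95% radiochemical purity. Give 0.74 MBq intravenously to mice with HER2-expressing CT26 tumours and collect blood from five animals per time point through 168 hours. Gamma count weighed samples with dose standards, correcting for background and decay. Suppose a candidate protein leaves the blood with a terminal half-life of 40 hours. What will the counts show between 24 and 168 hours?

The counts follow lutetium-177, so they represent the protein only while the label in blood remains attached to it. Loss of label over a week would matter if it were substantial, or if labelled products accumulated in the circulation. Neither is likely here. Lutetium–DOTA is highly inert at body temperature, and the thiourea linkage is adequately stable for this period. Small labelled breakdown products are retained in the cells that degrade the protein or rapidly excreted by the kidneys. The few percent of unbound label allowed at injection will largely have left the blood by 24 hours.

Correction against the dose standards removes the 6.6-day physical decay, and 0.74 MBq leaves ample activity for the last samples. With distribution essentially complete, the 144-hour interval covers 3.6 biological half-lives.

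Corrected counts per gram will therefore fall along a straight line on a semilogarithmic plot, halving about every 40 hours. Relative to the 24-hour value, expect about 44% at 72 hours, 19% at 120 hours and 8% at 168 hours, a roughly twelvefold decline.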